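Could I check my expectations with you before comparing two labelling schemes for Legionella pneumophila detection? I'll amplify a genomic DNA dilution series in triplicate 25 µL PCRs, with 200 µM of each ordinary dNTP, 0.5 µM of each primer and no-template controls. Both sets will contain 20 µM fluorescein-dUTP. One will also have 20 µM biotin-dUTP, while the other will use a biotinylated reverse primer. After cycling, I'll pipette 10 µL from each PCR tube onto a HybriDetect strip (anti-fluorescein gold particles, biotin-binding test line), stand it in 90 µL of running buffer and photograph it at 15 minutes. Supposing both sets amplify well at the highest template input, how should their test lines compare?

A test line requires an amplicon to bridge the biotin-binding line and an anti-fluorescein gold particle. Incorporating several biotins might seem to favour the biotin-dUTP scheme, but the reactions reach the strip unpurified, so leftover labels compete for both ends of that bridge.

Each 10 µL sample contains 200 pmol of fluorescein label. A good PCR might supply roughly 1 pmol of amplicon carrying a few fluoresceins per molecule, leaving well over 90% of the label free. The gold conjugate probably has at most a few picomoles of binding sites. Free fluorescein-dUTP therefore exceeds its capacity by something like a hundredfold and outnumbers incorporated label by tens of times. Multiple labels on an amplicon help it bind, but most antibody sites will be taken by the faster-diffusing nucleotide. This affects both sets, and the running buffer does not change the ratio.

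The biotin-dUTP set also delivers nearly 200 pmol of free biotinylated nucleotide to a test line whose capacity is roughly picomoles to tens of picomoles. This travels with or ahead of the product and blocks the line essentially irreversibly. The primer set delivers only 5 pmol of biotin in total, some of it in product, so competition at its test line is much milder.

Both sets are therefore likely to give very weak or absent test lines despite good amplification. The biotin-dUTP set will probably be blank, while the biotinylated-primer set has the better chance of a faint line. The control line may still develop, making these look like valid negatives. For a meaningful comparison, both sets and their no-template controls should be cleaned up with spin columns or beads before loading, with product recovery confirmed on a gel. If direct loading is essential, a fluorescein-labelled forward primer should be paired with the biotinylated reverse primer, and the labelled dUTPs omitted.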